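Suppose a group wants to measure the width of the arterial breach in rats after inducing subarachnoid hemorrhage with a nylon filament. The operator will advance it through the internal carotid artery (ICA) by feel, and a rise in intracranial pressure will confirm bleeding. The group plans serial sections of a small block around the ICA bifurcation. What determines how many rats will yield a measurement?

The yield follows from where the hole is made and which tissue is kept.

1. A measurement requires that the tear lie within the specimen and survive processing. Let b be the fraction of tears inside the bifurcation block, and r the fraction of those recovered intact. From N perforated rats, the expected yield is N × b × r.
2. The plan assumes that b equals 1. Neither observation supports this, since resistance does not locate the exit and pressure only confirms bleeding.
3. In mice, b can be well below 1. Filaments can pierce the proximal intracranial ICA or the proximal anterior cerebral artery (ACA). Proximal ICA punctures can account for half or more in freshly euthanized mice, and they occur in live mice at an unestablished rate. For rats, this is a risk to check.
4. Finer sectioning cannot raise b. Keeping more artery can, if exits lie elsewhere. Collect the whole intracranial ICA from the carotid canal, with a middle cerebral artery stump and the proximal ACA, and section from the proximal end.
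5. This covers the sites known in mice, but its reliability in recovering an intact tear isn't established. If no complete breach appears, examine the stump in the skull base, or try decalcifying bone and artery together.
6. To check the site, use 6–10 freshly euthanized rats with the usual strain, operator, filament and head position. Perforate and leave the filament in place. Remove the calvarium, gently ease the brain from the skull base, and follow the filament from the canal under a microscope. Record its exit and cut it before removing the brain.

If any exit lies away from the bifurcation, section the whole segment. If all lie at the bifurcation, concentrate sectioning there, but still keep the whole segment from every rat.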